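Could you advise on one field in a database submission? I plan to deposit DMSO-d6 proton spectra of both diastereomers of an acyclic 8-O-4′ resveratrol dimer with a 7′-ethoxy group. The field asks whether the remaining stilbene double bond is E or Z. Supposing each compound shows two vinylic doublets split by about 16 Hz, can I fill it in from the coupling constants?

Confirm that the two doublets belong to the same double bond, then read its geometry directly from their splitting. They should have matching couplings and integrate for one proton each. If aromatic signals crowd them, a COSY cross-peak will identify the partners. A trans stilbene gives about 16 Hz and a cis stilbene about 12 Hz, so the value you describe means trans.

Couplings in DMSO-d6 do cause trouble with these dimers when they are used to tell threo from erythro. That question concerns H-7′ and H-8′ on the saturated linkage, where both diastereomers give about 6–7 Hz and the pair has to be compared by carbon shifts. Your field concerns the alkene, whose coupling is diagnostic in either diastereomer, so it calls for no carbon comparison or second solvent.

Multiply each doublet's line separation in ppm by the proton frequency in MHz to get J in hertz, and list it with the shift and solvent. With values near 16 Hz, enter E for both compounds.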